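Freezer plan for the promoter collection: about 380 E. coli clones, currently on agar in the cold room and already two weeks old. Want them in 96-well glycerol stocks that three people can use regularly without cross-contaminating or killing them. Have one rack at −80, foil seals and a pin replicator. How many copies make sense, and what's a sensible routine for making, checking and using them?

Make three copies: an untouched master, a backup for making replacements, and a working set. Five plates per set leaves room for empty wells in a different pattern on each, which reveals contamination and mix-ups. Keep the master in another freezer if you can.

Pick this week, while the colonies are healthy. Grow overnight in deep-well blocks with 0.5 to 1 mL LB plus antibiotic under breathable seals. For each copy, mix 100 µL culture with 50 µL sterile 50% glycerol in a polypropylene plate. Label the plate itself, roller on foil rated for −80, add a lid and freeze flat.

Stamp the frozen working set onto selective agar to check that every clone grows and the empty wells stay clear, and sequence a few clones per plate against your map. Keep the original agar until that passes.

For use, hold plates on dry ice and peel the foil while frozen, since thawed droplets cause most cross-contamination. Scrape single clones with a sterile tip and streak them out. For whole plates, take the replicator through 10% bleach, water and ethanol, then flame and cool it. Always reseal with fresh foil.

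Keep a shared log, and replace a working plate after about ten outings, a thaw or growth from an empty well. Put frequently used clones in individual cryovials, which spares the plates most of their handling.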